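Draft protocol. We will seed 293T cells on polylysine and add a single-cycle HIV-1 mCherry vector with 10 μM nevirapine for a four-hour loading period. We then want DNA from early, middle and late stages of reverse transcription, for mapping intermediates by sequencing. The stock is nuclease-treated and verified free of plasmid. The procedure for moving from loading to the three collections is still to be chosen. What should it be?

Comments. Plasmid reads are the familiar hazard in such libraries, but the verified stock removes that concern.

Collecting by stage assumes that an arrested population will set off together once freed. If the arrest fades gradually, or some members never resume, elapsed time stops being a guide to stage. With a simple medium change and harvests borrowed from a normal time course, your "late" library could be dominated by short products, which you might misread as natural pause sites.

Taking nevirapine out of the medium after this pulse does not promptly restore synthesis. Plan for several hours of little or no rise, especially in late cDNA. Decay of waiting particles doesn't fully explain this, and the cause remains open. Gentler conditions may recover faster, but the evidence is sparse, so settle the procedure by qPCR before making libraries.

1. Prepare untreated, pulsed and continuously treated wells with matched medium changes.
2. Include pulsed wells with extra washes, a lower dose and shorter loading.
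3. Measure early and late cDNA at washout, each hour afterward and the next day. Don't substitute mCherry scored days later, which can't reveal when synthesis resumed.
4. Normalize to one untreated reference, and compare each slope after washout with the untreated initial rise.
5. Choose the three collection times from a condition that restarts promptly. If none does, omit nevirapine and sample along the untreated time course.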